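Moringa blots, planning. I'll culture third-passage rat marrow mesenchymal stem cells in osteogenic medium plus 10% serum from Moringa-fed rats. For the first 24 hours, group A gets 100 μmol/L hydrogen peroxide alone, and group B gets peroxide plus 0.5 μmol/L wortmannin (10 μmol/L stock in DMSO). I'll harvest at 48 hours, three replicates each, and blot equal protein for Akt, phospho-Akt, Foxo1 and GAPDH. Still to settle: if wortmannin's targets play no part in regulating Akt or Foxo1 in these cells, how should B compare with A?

Suppose the blots showed even GAPDH, consistent replicates and less phospho-Akt in B, and this was wrongly credited to PI3K inhibition. Working backwards, the cause would have to be something else that only B received. Reaching 0.5 μmol/L from a 10 μmol/L stock is a twentyfold dilution, so B contains 5% DMSO, about 0.7 mol/L, while A contains none.

At the usual 0.1% or less, the solvent would be a minor concern. This is fifty times that level, applied for 24 hours to primary cells already under oxidative stress. Such exposure perturbs membranes, slows proliferation, alters gene expression and commonly reduces viability. DMSO also scavenges hydroxyl radicals, so it may change the peroxide injury itself. Akt phosphorylation and Foxo1 abundance both respond to stress and redox state, and could shift by as much as the intended drug effect. Loading equal protein would conceal cell loss, and GAPDH could look normal in the survivors.

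The second 24 hours might allow recovery if the treatments are washed out. Acute phosphorylation changes could reverse in that time, but cell death, selection of survivors and altered differentiation would not reliably do so. The delay therefore cannot be trusted to make the groups equivalent.

B should not be expected to match A, even if wortmannin's targets play no part. The likeliest result is fewer, less healthy cells with lower phospho-Akt relative to total Akt and altered Foxo1, which could mimic PI3K inhibition, although the direction and size of the solvent effect need a vehicle group to establish. The fix is to prepare a stock of at least 0.5 mmol/L, giving no more than 0.1% DMSO, and add the same amount of DMSO to A. Under those conditions, the supposition does predict matching blots.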